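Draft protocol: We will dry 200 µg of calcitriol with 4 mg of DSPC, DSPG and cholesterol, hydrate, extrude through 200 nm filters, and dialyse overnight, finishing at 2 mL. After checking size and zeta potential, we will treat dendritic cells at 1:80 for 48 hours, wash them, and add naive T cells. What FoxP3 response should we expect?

Comments: The dilution is fixed in advance, although the preparation goes through steps that discard whatever the particles fail to hold. Particles can form perfectly well without their payload, so a nearly empty product may pass every physical check.

Full retention would give a 240 µM stock and 3 µM in culture. However, DSPC/cholesterol bilayers keep only about 2% of calcitriol, probably owing to their tight chain packing. The cells would receive about 0.06 µM, whereas significant FoxP3 induction takes around 2.5 µM. Expect little or no response, which could be misread as a failure of liposomal delivery. Revise as follows.

1. Substitute unsaturated DOPC for DSPC and plan on 60% retention, or about 145 µM. Reversing the charge won't improve loading.
2. Assay calcitriol and lipid by reversed-phase chromatography before extrusion and after dialysis, allowing for volume changes. Size and zeta potential hardly differ between good and poor loading.
3. Set the dilution from that assay, roughly 1:48 for 3 µM, and include free calcitriol and empty liposomes at the same lipid dose.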